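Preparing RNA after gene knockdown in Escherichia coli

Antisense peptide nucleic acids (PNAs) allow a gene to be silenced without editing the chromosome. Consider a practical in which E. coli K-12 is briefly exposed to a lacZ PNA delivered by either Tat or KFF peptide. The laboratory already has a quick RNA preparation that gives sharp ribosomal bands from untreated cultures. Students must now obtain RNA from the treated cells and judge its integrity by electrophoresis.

An extraction must be validated on cells exposed to each complete conjugate. In Salmonella, Tat-PNA treatment followed by hot formamide lysis changes the apparent sizes of 23S and 16S rRNA, even with column cleanup. Enzymatic lysis with identical columns does not. Free Tat and other carriers are unreliable substitutes because they can give normal bands. Whether E. coli behaves alike must be checked.

For each carrier, set up untreated, peptide-only, scrambled and targeting samples. Stabilize about five million cells in RNAprotect Bacteria for 10 minutes and centrifuge at 4°C (21,000 × g, 20 minutes). Digest with lysozyme (0.5 mg/mL in TE, pH 8.0) for 5 minutes at room temperature, vortexing three times. Mix in 3.5 volumes of RLT, adjust to 60% ethanol, and purify with miRNeasy columns. Using only 35% ethanol with standard RNeasy cleanup under-recovers RNAs of 100–200 nucleotides.

Examine 75 ng per sample on a SYBR Gold-stained 6% polyacrylamide gel containing 7 M urea. Where bands misalign, lyse one treated culture both ways. Displacement that follows the lysis method is an artifact.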